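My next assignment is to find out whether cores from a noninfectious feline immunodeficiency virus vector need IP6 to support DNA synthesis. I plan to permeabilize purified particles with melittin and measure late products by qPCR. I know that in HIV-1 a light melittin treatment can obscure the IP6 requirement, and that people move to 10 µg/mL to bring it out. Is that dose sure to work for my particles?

No, I can't count on it. What I can rely on concerns purified, envelope-protein-deficient HIV-1 at 50 nM capsid protein, where 10 µg/mL gives efficient synthesis that is impaired without IP6. Below around 2.5 µg/mL, those particles can make late DNA with none supplied. I should expect a similar trap in the feline vector and check for it, allowing that both its melittin sensitivity and its real need for IP6 could differ.

The tempting shortcut is to take any dose that makes lots of DNA, drop the IP6, and announce that these cores can do without it. That could be a statement about my permeabilization more than about the capsid.

I'll begin at 50 nM capsid protein and split each of three melittin doses, 1, 2.5 and 10 µg/mL, into tubes with 40 µM IP6 and tubes without. I'll also omit melittin from one control and dNTPs from another, the latter to catch plasmid.

If a dose combines good supplemented yield with an obvious drop on omission, I'll use it. If none does, I'll report no dependence detected over that range and make no claim of exceptional stability.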